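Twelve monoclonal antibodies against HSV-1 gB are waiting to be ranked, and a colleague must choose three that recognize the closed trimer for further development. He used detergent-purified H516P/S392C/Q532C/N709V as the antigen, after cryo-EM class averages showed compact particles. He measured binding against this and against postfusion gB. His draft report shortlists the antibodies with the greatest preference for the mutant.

The shortlist cannot yet support that choice, because the antigen is primed gB. Its proline favors a bent central helix, whereas both the closed and postfusion forms have a straight one. Its Q532C partner also lies in the direction that domain II slides on opening. The screen could therefore reject antibodies that need a sealed apex and reward those that need an open one.

He should repeat the measurements with full-length S392C/A527C carrying no proline substitution, produced in human suspension cells and extracted at pH 8 with DDM/CHS. That bridge fits the closed geometry and should hold essentially every trimer shut. Wild type, which is already about four fifths closed, should run alongside it to catch effects of the distorted 392 loop. Experience with these antigens is limited, so he should verify their straight helices and sealed tops by 3D subclassification.

He can then rank on closed-antigen binding, keeping the old mutant as a primed comparator. Antibodies that bind both probably see shared epitopes, and any protective advantage of closed-state specificity needs separate testing.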